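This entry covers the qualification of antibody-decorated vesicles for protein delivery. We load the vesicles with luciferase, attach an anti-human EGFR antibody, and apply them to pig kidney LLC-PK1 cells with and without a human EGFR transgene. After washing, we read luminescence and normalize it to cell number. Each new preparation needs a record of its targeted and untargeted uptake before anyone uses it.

1. Plate both lines for vehicle, vesicles, and vesicles plus free targeting antibody. The parental line needs blocking too, since the antibody may recognize pig EGFR. Reactivity is hard to predict across species: cetuximab misses mouse EGFR yet probably binds the hamster version.
2. Add the free antibody one hour ahead and retain it, so that receptors stay occupied. Titrate to maximal inhibition, because partial blocking inflates background.
3. Subtract each line's own vehicle reading, since blanks can differ. Label the unblocked value U and the blocked value B.
4. Enter U − B as targeted uptake and B as untargeted uptake for each line. Using unblocked parental cells as background would count any uptake through pig EGFR as untargeted.
5. Inspect the parental difference across repeats. Even a signal that is tiny beside the transgenic line's can be mostly receptor-dependent.
6. Run an isotype competitor and irrelevant-antibody vesicles to check the block. The former should leave U unchanged, and the latter should read near B.
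7. Stain parental cells with the targeting antibody, and require knockdown before recording pig EGFR as the confirmed cause. The hamster precedent is unconfirmed and cannot predict what pig cells will do.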